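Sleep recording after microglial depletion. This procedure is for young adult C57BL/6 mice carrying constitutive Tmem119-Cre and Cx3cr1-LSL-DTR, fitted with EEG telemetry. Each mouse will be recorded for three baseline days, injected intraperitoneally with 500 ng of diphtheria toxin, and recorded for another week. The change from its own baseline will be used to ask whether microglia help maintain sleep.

1. Assume the lung is affected. This dose reduces microglia but also removes lung interstitial macrophages and some lung monocytes. A baseline recording cannot separate those losses.
2. Record a 50 ng group too, because that dose depletes interstitial macrophages while sparing microglia. Inject receptor-negative littermates at both doses to cover effects of the toxin itself.
3. Take lungs from companion mice at 24 hours, since numbers recover by day 7 after 50 ng. Count CD11b-positive, CD64-positive cells separately from CD64-negative monocytes and CD11c-high alveolar macrophages.
4. Count microglia on day 3 and at the endpoint, to confirm that only 500 ng reduced them.
5. Compare sleep across groups. A change at 50 ng that littermates lack does not require microglial loss.

Is this sure to work? No. The low-dose group is the first thing to try, but it is unproven as a control. A change confined to 500 ng could still reflect monocyte loss or deeper or longer lung depletion. Include the group, and validate a more selective method before claiming an effect of microglia alone.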